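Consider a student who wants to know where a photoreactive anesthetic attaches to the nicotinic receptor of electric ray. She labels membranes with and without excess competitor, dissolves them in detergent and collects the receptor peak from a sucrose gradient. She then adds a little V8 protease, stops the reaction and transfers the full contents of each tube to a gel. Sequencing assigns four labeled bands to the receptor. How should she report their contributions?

She should take the shares straight from those lanes. For equal loads, subtract the signal that survives competition from each band, add up the four differences, and express each as a percentage of that sum.

You would have to search the rest of a gradient if the protein had been cut before the spin, because labeled pieces can then stay behind while the core travels much as usual. But notice her order of operations. The receptor went through the sucrose uncut, and everything the protease produced reached the gel. Her fragments had no opportunity to separate beforehand.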